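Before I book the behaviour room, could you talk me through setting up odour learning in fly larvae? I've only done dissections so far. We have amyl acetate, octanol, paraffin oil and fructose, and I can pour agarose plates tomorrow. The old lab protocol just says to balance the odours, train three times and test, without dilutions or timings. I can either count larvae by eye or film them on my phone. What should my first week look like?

Spend the first week balancing the odours and getting wild-type larvae to learn. The standard design is reciprocal: one group gets amyl acetate with fructose and octanol without, and another gets the reverse.

Tomorrow, pour 9 cm plates of 1% agarose, some plain and some containing 2 M fructose. Each reciprocal pair needs six sugar and eight plain plates if you use fresh ones throughout, plus plain extras for balancing. Refrigerate them and use them at room temperature. You need feeding third instars, about five days after egg laying at 25°C, so borrow cultures and start daily egg lays now.

On day two, balance the odours. Start with amyl acetate at 1:50 in paraffin oil and undiluted octanol, using 10 µl in perforated cups at opposite edges of a plain plate. Rinse 30 larvae taken from the food, brush them onto the middle, close the lid and count each side after three minutes, recording a 1 cm central strip separately. Run about six plates, alternating sides, and dilute the more attractive odour until the split is roughly even.

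On days three and four, train. Give five minutes on fructose with one odour on both sides, then five on plain agarose with the other. Do three cycles and test immediately, exactly as you did for balancing. Alternate whether sugar comes first. Each group takes about 40 minutes, so book half days and stagger the reciprocal groups.

On day five, calculate preference as the number on the amyl acetate side minus the number on the octanol side, divided by the total. Subtract the octanol-rewarded group's preference from the amyl acetate-rewarded group's and halve it. Around 0.2 to 0.3 is respectable, but single pairs are noisy, so build towards 10 to 15.

Count by eye and take a phone photograph as a check. Keep separate lids for each odour, and label the sugar plates before pouring, since they look just like the plain ones.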